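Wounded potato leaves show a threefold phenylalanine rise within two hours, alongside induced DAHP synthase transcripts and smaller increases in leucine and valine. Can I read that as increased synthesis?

Not on its own. Increased synthesis is plausible and probably contributes, but pool size also reflects protein breakdown and consumption, and transcripts don't establish flux.

- Increased synthesis fits the DAHP synthase induction, a known wound response in potato, although enzyme activity may lag behind transcripts.
- Protein breakdown is the main alternative, since leucine and valine also rose. Compare absolute increases in nmol per gram with the proportions in leaf protein, and include lysine. A phenylalanine excess favours synthesis, whereas fold changes can mislead because small pools rise easily.
- Reduced consumption could contribute if protein synthesis slows, although wounding usually increases phenylalanine use through phenylalanine ammonia-lyase.

The quickest experiment is to pretreat wounded and unwounded leaves with glyphosate, starting around 1 mM, alongside untreated controls. If it blocks the phenylalanine rise while leucine and valine still increase, new synthesis is the likely source. Measure shikimate too, since its accumulation confirms inhibition and gives a rough indication of pathway input. Glyphosate, and possibly wounding, can raise arogenate, which turns into phenylalanine in unbuffered or acidic extracts. Check a few samples with a pH 10 extraction, separating the two by HILIC, to see whether phenylalanine reads lower.

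For direct evidence, supply 13CO2 or labelled glucose and sample at 0, 30, 60 and 120 minutes. Measure labelled and unlabelled phenylalanine amounts, plus precursor enrichment, because wounding can alter label delivery. Use intact plants if possible, as detaching leaves wounds your controls.

For now, report that phenylalanine accumulation is consistent with increased synthesis.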